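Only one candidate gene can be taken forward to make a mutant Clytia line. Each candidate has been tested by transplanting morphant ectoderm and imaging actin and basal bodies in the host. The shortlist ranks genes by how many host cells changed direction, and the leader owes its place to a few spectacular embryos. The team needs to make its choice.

This ranking could commit months to a gene whose grafts merely healed badly. Incompletely integrated tissue can become an aboral pole and turn distant cells without any knockdown. Hide the basal bodies and inspect uncompressed actin stacks in three dimensions. Set aside grafts with protrusions, rosettes or smooth rims of elongated cells, recording their frequency per gene. Rank again using flush grafts against matched controls, disregarding negatives near the Wnt3 source. Core polarity knockdowns should reverse aboral neighbours while sparing the others. Evidence is limited, so confirm your choice in injected mosaics.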